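An antiviral surface test is meant to show whether a coating works, by comparing coated and bare material. Yet bare stainless steel can itself sharply reduce the recovery of some viruses during long wet contact, so a good coating looks useless.

Geochemists estimate new weathering products by subtracting what can be extracted from fresh crushed rock. Fresh rock can yield more than weathered rock, probably because crushing creates reactive surfaces, and the products are undercounted. Both methods subtract a baseline that is busy in its own right.

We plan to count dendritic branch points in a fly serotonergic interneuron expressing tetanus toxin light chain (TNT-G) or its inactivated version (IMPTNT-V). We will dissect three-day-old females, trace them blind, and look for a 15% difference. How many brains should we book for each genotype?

Here too, the only reference has received an intervention, and whatever that does in the treatment's direction vanishes on subtraction. IMPTNT-V stands where the steel and fresh rock stood. If it moves a quarter as far as the toxin, a quarter of the effect disappears, and a sample sized for the full effect will be too small.

IMPTNT-V can slightly alter branching, possibly through residual activity, although the evidence comes from one cell type. Before booking, add reporter-only flies with the same driver and background. Pilot all three genotypes, then choose numbers that let you compare each toxin line with reporter-only flies, and the two lines with each other, with usefully narrow confidence intervals.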